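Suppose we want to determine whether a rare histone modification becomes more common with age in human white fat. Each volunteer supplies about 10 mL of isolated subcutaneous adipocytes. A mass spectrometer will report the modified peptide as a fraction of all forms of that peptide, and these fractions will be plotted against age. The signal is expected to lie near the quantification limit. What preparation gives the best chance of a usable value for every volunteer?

The modified material available equals cell number × histone per cell × modified fraction × recovery. With the sample fixed, we control only recovery.

For a conventional preparation, recovery = fraction of nuclei retained × fraction of their histone extracted. Accepting the first loss makes sense when it removes abundant cytoplasmic protein. An adipocyte, however, is over 95% fat, which floats off even after acidification, while most of its nonbasic protein is acid-insoluble. Nuclear isolation therefore adds little purification, yet can cut yield by half or more. Eliminating it preserves signal and still leaves histones as the majority of the extract.

It follows that acid should come first. Disrupt drained cells in 0.33 M sulfuric acid, initially one cell volume. Remove the oil after 10 minutes at 250 × g. Since histones may occupy either remaining phase, rotate both together for 2 hours at 4°C. Clear at 100,000 × g for an hour, still cold, and precipitate with 25% trichloroacetic acid.

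Experimental support is sparse, so verify that extract H3 divided by whole-cell H3 approaches one on a blot loaded by cell equivalents.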